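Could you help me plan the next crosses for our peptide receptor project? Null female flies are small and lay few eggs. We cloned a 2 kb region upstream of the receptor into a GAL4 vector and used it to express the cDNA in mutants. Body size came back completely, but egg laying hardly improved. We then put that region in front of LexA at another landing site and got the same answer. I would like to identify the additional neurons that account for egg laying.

A gene's own enhancer, carried as a transgene, can disrupt one phenotype even in otherwise normal flies. Your constructs could therefore suppress egg laying while restoring size. Both contain the same 2 kb, so their agreement does not establish that neurons are missing.

First, count eggs from non-mutant females carrying each driver without an effector, at the rescue copy number. Compare them with background-matched females lacking drivers and with your rescued mutants. If both drivers reduce laying, suspect the fragment. Another enhancer in the same vector and site helps exclude the vector.

Next, choose a sparse driver from an unrelated locus, verify its overlap with your candidate neurons using an endogenous receptor reporter, and confirm that it is harmless alone. Repeat rescue and knockdown with the 2 kb construct absent from every genotype, including intersections. Full rescue plus reduced laying after knockdown points to that driver's receptor-expressing cells.

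Evidence for such interference is limited, so let the egg counts decide. If the drivers alone are normal, investigate coverage, timing, dose, isoform and background.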